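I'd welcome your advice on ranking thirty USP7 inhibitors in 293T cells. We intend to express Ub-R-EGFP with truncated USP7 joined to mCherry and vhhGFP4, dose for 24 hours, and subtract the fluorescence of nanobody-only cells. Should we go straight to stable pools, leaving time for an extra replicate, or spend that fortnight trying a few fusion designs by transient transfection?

Your subtraction treats everything gained by adding the enzyme as enzymatic. But an agent can have effects that any similar object would have, and leaving it out erases those too. In fly neurons, for instance, a silencing RNA aimed at nothing can activate the energy sensor AMPK, perhaps by engaging the silencing apparatus. Against flies with no such RNA, that looks like a gene's doing.

Likewise, USP7 need not work to protect your reporter. Fastened through vhhGFP4, dead enzyme gives almost the full signal, more than your blank does, possibly by covering the reporter or its chains. All thirty compounds could look inert, however many replicates you ran.

Take the fortnight, and spend it on lowering the nanobody's affinity. Make R35Q your first candidate and E103Q a separate fallback, each with active, dead and no USP7. Compare them at the same mCherry level, and make pools from a design that is bright only with active enzyme and dims with FT671.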